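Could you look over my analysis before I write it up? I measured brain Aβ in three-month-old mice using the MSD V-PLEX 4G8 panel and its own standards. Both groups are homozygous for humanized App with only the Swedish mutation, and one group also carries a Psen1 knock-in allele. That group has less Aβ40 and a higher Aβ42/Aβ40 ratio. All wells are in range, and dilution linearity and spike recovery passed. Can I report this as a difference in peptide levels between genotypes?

Yes, report the concentrations and the ratio as measured against the kit standards.

I would hesitate if one genotype carried a substitution where the detector binds, such as Arctic within the 4G8 epitope. That kit might still be the more sensitive option, but a low reading could reflect weaker binding, and you would need matching synthetic calibrators. Your only APP mutation is Swedish, which sits outside Aβ, and presenilin changes where the precursor is cut. Both groups therefore make the same human Aβ40 and Aβ42, which the assay recognizes equally well in either genotype.

Correct each value for dilution and normalize to tissue weight. Calculate Aβ42/Aβ40 for each mouse, then compare genotypes with the animal as the unit, giving effect sizes and confidence intervals. Show both peptides beside the ratio so that readers can see what drives it. State the extraction method, detection antibody and quality checks in your methods.

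The pattern is consistent with altered γ-secretase processing, and you have no reason to repeat the plates with 6E10.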